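Enough weak contacts can make any nominally inert solid a binding partner. I've just met this in reading about force assays, where protein is chemically linked to blocked beads. Some beads grab a filament only once, probably using protein that was simply stuck on and is then ripped away. Counting them exaggerates the active fraction. Evidently, calling a surface blocked doesn't establish that nothing adheres to it.

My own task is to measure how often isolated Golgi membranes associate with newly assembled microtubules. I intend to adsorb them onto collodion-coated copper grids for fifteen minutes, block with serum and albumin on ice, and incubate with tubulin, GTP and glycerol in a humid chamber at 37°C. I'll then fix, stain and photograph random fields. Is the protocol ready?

I would be relying on a block outside the conditions in which I applied it. Wherever a support has sites left open, its catch is added to the specific signal. My collodion is the bead surface, and adsorbed microtubules are the stray protein. Those lying against membranes would make Golgi association look commoner than it is. The force assay can demand repeated binding, but I get only one picture of each contact, so I need to lower the background beforehand.

Formvar is known to be capable of holding microtubules at 37°C after blocking on ice, and needs a second block at that temperature. I can only suspect this of collodion, so a pilot comes first. I'll run membrane-free grids unblocked, cold-blocked, and additionally blocked for 15 minutes at 37°C in 10% goat serum with protease inhibitors. If the unblocked grids confirm polymerization and the twice-blocked ones are nearly empty, every Golgi grid will get that warm block and a brief rinse before meeting tubulin.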